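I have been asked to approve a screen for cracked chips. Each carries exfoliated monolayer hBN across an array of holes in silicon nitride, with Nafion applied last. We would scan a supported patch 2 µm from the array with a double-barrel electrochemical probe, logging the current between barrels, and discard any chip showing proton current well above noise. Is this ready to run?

My first thought is that poor wetting could let a bad chip pass, but the barrel current will show whether each pixel makes contact.

I am less comfortable that the test reads any flow as a breach directly underneath. A barrier can be perfectly sound and still be bypassed, if a gap along its surface leads to an intended opening.

Our intended openings are only 2 µm away, and applying Nafion wrinkles the crystal. Protons can cross the monolayer and follow the cavity under a wrinkle to the polymer, probably in trapped water. Such lines can extend for micrometres, although there are too few observations to say how often. They would look much like cracks, and since our patch excludes the holes, we would never see where they led. We could throw away good chips.

So it isn't ready, because intact substrate can show real current along a connected wrinkle. I'll change "discard" to "hold for imaging". Each flagged chip gets atomic force height and adhesion maps in its coated state, wide enough to include the surrounding holes. If the activity follows a ridge a few nanometres high back to a hole, I won't count it as evidence of cracking. If there is no such connection, we investigate for damage.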